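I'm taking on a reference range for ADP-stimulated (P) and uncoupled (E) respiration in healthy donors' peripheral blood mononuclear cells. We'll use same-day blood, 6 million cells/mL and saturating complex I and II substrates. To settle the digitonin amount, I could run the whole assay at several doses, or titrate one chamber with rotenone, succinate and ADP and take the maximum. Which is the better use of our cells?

The cheaper route optimises a stand-in for the real assay. A stand-in is dependable only if its best setting coincides with the real one, and it can't demonstrate that for a measurement it doesn't contain.

This stand-in contains no E, and with these cells the two optima are known to differ. Respiration responds to digitonin in two phases, and the dose at the maximum overshoots, so that E falls short of P in the whole assay. Why is unresolved. But the respiratory chain has just carried P, so a smaller E cannot be its true ceiling. My reference range would sit too low, and someone with a real deficit might later pass as normal.

The whole-assay series is worth the cells. I'll set up separate chambers at 2, 3, 4, 5 and 6 µg per million, allow about 15 minutes for permeabilization, and record P and then E, correcting both for residual oxygen consumption. E above P suggests too little digitonin, since FCCP enters cells that ADP can't. E below P suggests too much, once I've excluded FCCP overshoot. If both have dropped, the dose is excessive however good the ratio looks. I'll pick the closest match between two high rates, and recheck it with each new lot.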